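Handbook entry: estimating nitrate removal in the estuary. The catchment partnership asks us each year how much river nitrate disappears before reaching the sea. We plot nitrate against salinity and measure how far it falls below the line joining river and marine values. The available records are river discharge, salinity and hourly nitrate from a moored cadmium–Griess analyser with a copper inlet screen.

A quick calculation could report lost signal as nitrate removal. Intake copper can lower estuarine readings by 20–90%, probably because Cu(I) breaks down the dye's diazonium precursor.

1. Fit an all-plastic inlet and renew its filters routinely, to eliminate the source.
2. Measure replicate fresh estuary samples through both inlets across the salinity range, with normal standing times, because clean standards miss the effect.
3. Compute 100 × (old/new − 1) to see whether losses exceed scatter.
4. If so, estimate removal from bottles or new records, since salinity-dependent bias defeats a fixed correction.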